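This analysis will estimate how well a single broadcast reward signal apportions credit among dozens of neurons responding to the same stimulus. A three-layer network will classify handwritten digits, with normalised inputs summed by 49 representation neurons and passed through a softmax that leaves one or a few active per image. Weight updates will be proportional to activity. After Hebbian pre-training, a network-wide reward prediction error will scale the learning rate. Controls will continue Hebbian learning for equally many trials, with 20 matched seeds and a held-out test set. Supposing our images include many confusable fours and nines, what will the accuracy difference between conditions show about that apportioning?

Let's write down the update for one neuron: its activity, times a Hebbian term, times a factor set by the reward prediction error. That last factor is identical for all 49 neurons, so only activity determines who gets the credit. Now we apply the softmax. One or a few neurons remain active, and the rest receive almost no update, whatever the reward says.

That matters because the problem we wanted to study arises when dozens of neurons respond together, some helping and some hurting, and all receive the same signal. Our competition has largely removed that problem before the reward arrives. For this to be a minor concern, activity would have to be spread widely on a good share of trials, and by design it isn't.

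Could the fours and nines rescue us? An ambiguous image may split activity between a four-like neuron and a nine-like one, and it will produce informative reward errors. But that still leaves us with two or three candidates. Reward can improve those prototypes, or draw more neurons towards the difficult boundary, without ever sorting out dozens of simultaneous contributions. The matched Hebbian control shares the same softmax, so it cannot reveal how much the benefit depends on that sparsity.

So we may well see better accuracy with reward, especially on fours and nines, but it will show the value of modulating learning when competition has already selected the recipients. It will say essentially nothing about apportioning credit among dozens of co-active neurons. To test that, we should raise the softmax temperature or vary the number of winners from one to dozens, confirm the effective number active, and keep total update size comparable. At each setting we compare reward modulation with its own Hebbian control and with a neuron-specific gradient signal. How much of the gradient's benefit the broadcast signal retains as activity spreads is the measure we want.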